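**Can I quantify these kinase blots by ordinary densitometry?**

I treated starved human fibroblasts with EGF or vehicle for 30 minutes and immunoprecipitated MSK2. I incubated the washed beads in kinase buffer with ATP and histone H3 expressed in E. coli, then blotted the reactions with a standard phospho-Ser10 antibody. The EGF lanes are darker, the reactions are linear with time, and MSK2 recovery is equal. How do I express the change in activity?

**Best answer**

Ordinary densitometry is fine. Many phospho-Ser10 antibodies miss tails dimethylated at lysine 9, which can hide the EGF response in fibroblasts' own histones. Reports on that are mixed, so for cellular histones you would check with a peptide-validated H3K9me2S10ph antibody alongside yours. Your substrate, however, was made in E. coli and has no lysine-9 methylation.

Keep your antibody. Using exposures in the linear range, subtract background, divide each phospho signal by total H3, and divide that ratio by the vehicle average.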